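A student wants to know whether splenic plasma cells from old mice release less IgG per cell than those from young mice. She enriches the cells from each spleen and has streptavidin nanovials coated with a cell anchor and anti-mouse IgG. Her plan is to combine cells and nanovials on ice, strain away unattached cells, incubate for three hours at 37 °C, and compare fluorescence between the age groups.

**1. These cells are already secreting when they enter a tube full of capture surfaces. Why does that matter on ice?**

Cooling slows release without abolishing it. All the nanovials share one small volume, so IgG from active cells lands on nanovials holding silent ones, and no wash will take it off. A spleen rich in secretors can therefore inflate its own background. She needs soluble anti-mouse IgG in the cell suspension beforehand to bind the escaping antibody.

**2. How should she process each sample?**

She should remove dead cells and debris by density gradient, then wash and chill the rest. To 250,000 cells in 50 µL she adds 5 µL containing 1.4 µg of anti-mouse IgG, for about 25 µg/mL. It should be unconjugated, as biotin could tether it to the nanovials. Without washing, she mixes this into 350,000 concentrated nanovials for 30 seconds on ice, adds 1 mL of cold biotin-free medium, and lets it stand on ice for an hour.

Two cold 1 mL rinses on a 20 µm strainer then remove loose cells and the blocker, which would otherwise steal real signal. She inverts the strainer, flushes with 2 mL into a buffer-precoated tube, and spins for five minutes at 300 × g and 4 °C. Finally, she rotates the nanovials in warm, blocker-free medium at 10 rpm and 37 °C for 30 minutes and stains on ice. Three hours could saturate them and erase an age difference.

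**3. How can she tell whether it worked?**

These conditions come from human cultures, so she should try a time course and loading with and without blocker. Blocking should preserve bright events while bringing empty nanovials, and those with surface IgM or IgA cells, closer to unexposed nanovials. She can gate at the IgM and IgA group's 90th percentile, remembering that this admits a tenth of them.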